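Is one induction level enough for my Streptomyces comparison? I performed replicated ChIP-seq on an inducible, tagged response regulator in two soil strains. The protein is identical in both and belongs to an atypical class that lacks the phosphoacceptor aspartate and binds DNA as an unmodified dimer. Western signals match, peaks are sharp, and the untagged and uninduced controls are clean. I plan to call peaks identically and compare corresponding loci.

Yes, that is enough. Two doses and phosphorylation measurements become useful when strains may phosphorylate a regulator differently, changing where it binds despite equal abundance. Your protein lacks the phosphoacceptor and binds unmodified, so matching abundance is the appropriate control.

Apply the same enrichment and reproducibility thresholds, compare corresponding sites, and examine unmatched ones for missing genes or promoter changes. Findings on cross-strain comparability vary among labs, so check your apparent absences at a relaxed enrichment threshold before reporting them as specific to one strain.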